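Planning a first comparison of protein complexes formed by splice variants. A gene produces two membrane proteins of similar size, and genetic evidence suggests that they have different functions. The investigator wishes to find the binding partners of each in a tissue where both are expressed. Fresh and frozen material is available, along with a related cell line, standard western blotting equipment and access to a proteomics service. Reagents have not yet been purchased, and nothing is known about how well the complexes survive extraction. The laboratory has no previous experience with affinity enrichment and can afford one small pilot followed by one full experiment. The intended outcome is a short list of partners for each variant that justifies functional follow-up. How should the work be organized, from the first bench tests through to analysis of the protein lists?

Establish variant-specific capture first. Buy antibodies against unique regions and test each by IP on cells expressing either variant alone. Even one sold as specific may capture the other variant and its partners, which IgG controls won't reveal. If none discriminates, use tagged variants at near-endogenous levels.

Next, compare 1% digitonin, DDM and Triton X-100 by western for bait recovery and retention of any known partner, in fresh and frozen tissue. Pilot the best condition by mass spectrometry, starting with 1 to 2 mg protein and 5 µg antibody per IP. Confirm variant-unique peptides, since the variants may associate. If complexes dissociate, try DSP crosslinking.

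Then run four biological replicates, splitting each lysate between both antibodies and IgG, ideally adding knockout controls. Test enrichment over controls at 5% FDR, then compare variants directly, adjusting for bait recovery. If capture is mixed, leave shared hits unassigned until retested in cells lacking the other variant. Confirm the best five to ten candidates by reciprocal IP.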